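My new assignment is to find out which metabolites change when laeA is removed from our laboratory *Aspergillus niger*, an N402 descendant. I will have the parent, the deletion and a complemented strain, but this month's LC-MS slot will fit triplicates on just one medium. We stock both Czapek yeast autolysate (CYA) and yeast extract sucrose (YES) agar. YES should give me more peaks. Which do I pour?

More peaks would be attractive for an inventory, but I need a medium on which the deletion shows. In this lineage, asperrubrol, atromentin and JBIR86 drop to little or nothing in the mutant on CYA. All three survive on YES, though not necessarily at parental levels, so I could wrongly file them as independent. I don't know why the media differ, and I can choose without knowing.

CYA will cost me a few compounds that the parent makes only on YES. I'll list those as untested until I can add YES, along with liquid nitrate minimal medium, in a later slot.

For now I'll compare mutant and parent peak areas, watching for increases too. A clear, replicated loss that complementation reverses will establish dependence on CYA. An unchanged peak will need a second, contrasting medium on which the parent makes it before I call it independent. I'll also measure agar pH, since altered acidification might contribute, and any difference will mean a buffered repeat before I claim direct regulation.

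I'm pouring CYA.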